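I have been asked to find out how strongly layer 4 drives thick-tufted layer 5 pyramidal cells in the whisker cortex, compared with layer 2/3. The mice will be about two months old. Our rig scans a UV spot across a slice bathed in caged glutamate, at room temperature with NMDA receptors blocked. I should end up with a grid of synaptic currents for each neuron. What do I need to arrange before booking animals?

The main thing to arrange is a way to switch off parvalbumin (PV) interneurons briefly. The flash recruits them along with the excitatory cells, and a plain map would leave out around a third of the upper-layer input that shows up when they are silent. Those are exactly the layers I care about. Probably the inhibition keeps nearby excitatory cells from firing, although it might also obscure currents in a poorly clamped neuron. Silencing helps in either case.

I will therefore book PV-Cre mice and inject a Cre-dependent halorhodopsin virus, eNpHR3.0, 2–4 weeks before slicing. In each slice I need to see expression across the whole grid. Even close to the injection, only about half the PV cells will carry it, so some inhibition will survive. Adding a GABA-A blocker to the bath would be easier, but it invites epileptiform activity.

Next I will record from labeled PV cells and raise the full-field 593 nm light until uncaging no longer makes them spike. The light will come on 7 ms before each flash and go off 60 ms after it.

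Every pyramidal cell then gets two maps, one in the light and one in the dark. I will use 50 µM D-AP5 and hold near chloride reversal, about −60 mV depending on my solutions. At each site I will add up excitatory currents with onsets 3–25 ms after the flash and subtract the expected spontaneous contribution. These are serviceable settings, with no claim to being the best. I will also check that the event rate settles to baseline within about 10 ms, as it should if input is mostly monosynaptic.

I cannot assume that the larger map is closer to the real wiring, since additional spikes per cell or a broader excited patch could enlarge it too. My figure will show layer 4 and layer 2/3 input under both conditions.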